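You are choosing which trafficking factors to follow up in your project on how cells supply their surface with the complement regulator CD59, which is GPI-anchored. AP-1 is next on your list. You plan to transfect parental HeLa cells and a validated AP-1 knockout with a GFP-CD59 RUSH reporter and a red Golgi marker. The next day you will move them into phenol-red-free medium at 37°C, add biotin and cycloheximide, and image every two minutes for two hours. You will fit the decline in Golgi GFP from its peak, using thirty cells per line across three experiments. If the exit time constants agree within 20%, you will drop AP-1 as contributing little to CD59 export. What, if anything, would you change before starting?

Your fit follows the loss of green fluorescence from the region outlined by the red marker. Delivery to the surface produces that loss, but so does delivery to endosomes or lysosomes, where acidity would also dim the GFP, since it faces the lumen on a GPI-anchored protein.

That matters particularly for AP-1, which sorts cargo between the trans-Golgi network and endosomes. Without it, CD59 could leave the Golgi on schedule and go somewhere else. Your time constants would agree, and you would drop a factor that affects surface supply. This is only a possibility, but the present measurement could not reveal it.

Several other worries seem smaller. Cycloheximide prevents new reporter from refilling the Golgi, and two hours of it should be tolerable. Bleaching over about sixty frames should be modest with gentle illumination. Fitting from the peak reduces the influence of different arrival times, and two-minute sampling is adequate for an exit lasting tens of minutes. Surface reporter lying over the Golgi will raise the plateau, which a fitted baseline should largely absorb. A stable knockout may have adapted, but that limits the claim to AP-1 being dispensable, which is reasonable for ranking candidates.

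Would measuring arrival settle it, then? Only if the abnormal route ended somewhere else. The plasma membrane is a common destination for unsorted cargo, so CD59 could leave on time and arrive on time in the wrong carriers. Even dispensability would then be a poor reason to say that AP-1 normally contributes little.

You need a condition in which such a bypass cannot operate. Its identity rests on a small amount of experimental data, and does not follow from the facts here. Cells without AP-1 tend to send GPI-anchored cargo out in apparently unsorted tubules that depend on microtubules. Their exit rate looks normal until microtubules are depolymerised, when it becomes about half that of similarly treated controls.

Before starting, I would add nocodazole-treated wells of both lines to each experiment, using 10 µM from four hours before biotin until imaging ends. Fit the decline over all the dispersed stacks, and make sure the treated parental cells still export. Retain AP-1 if the gap between the lines widens under nocodazole.

I am fairly confident it will, and more confident that agreement in untreated cells cannot justify dropping AP-1.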